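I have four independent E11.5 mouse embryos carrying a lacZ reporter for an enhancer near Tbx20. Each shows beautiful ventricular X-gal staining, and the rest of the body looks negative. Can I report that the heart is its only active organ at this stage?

Liver staining can go unseen in an intact embryo that looks perfectly clear, probably because the liver is rich in blood and sits directly below the heart. Section your four before claiming exclusivity. Embed through graded ethanol and paraffin:alcohol mixtures, telling your histologist to exclude xylene, which can dissolve the blue product. Cut at 5 µm through both organs and confirm that the ventricles kept their stain. Look for blue liver cells on at least two uncounterstained sections per embryo, against a nontransgenic control. Until then, report liver activity as "not detected in whole mount".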